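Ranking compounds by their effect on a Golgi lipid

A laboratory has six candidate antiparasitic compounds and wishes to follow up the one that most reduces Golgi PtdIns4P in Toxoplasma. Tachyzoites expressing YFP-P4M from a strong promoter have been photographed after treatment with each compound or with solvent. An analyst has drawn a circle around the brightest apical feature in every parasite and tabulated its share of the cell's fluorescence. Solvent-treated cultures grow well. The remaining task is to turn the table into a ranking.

The ranking depends on what lies inside the circles. At high expression, P4M often induces a mass of small vesicles filled with dense granule cargo, which outshines the nearby Golgi without slowing growth. A compound could therefore come first by dispersing a structure that ordinary parasites rarely contain. Validate the readout before comparing treatments.

1. Stain solvent-treated reporter parasites, probe-free parasites and a non-binding P4M K568A control for the cargo GRA3. From that stain alone, record dispersed, clustered or absent granules in 50 or more vacuoles per group in each of three replicates. This comparison matters most. Excess clustering with P4M means that the existing table cannot be read as Golgi lipid.
2. For confirmation, measure GRA3 secretion at constant imaging settings. With I as mean intensity, A as area and "membrane" as the vacuole membrane, secreted fraction = [(I_membrane − I_parasite nucleus) × A_membrane] / [(I_whole vacuole − I_background) × A_whole vacuole]. Expect affected parasites to secrete about half the normal fraction.
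3. Rebuild the assay with a low-affinity probe such as GOLPH3, or with much less P4M. Divide solvent-treated cells into classes by total fluorescence, and adopt the range in which GRA3 resembles the probe-free pattern.
4. Repeat the treatments within that range. Outline the measurement region using the trans-Golgi marker TgSORTLR, so that the probe no longer defines its own compartment.
5. Compare cells at the same cycle stage, because P4M shifts towards the Golgi when division begins.
6. Divide background-corrected probe signal in that region by the corrected whole-parasite signal. Rank compounds by the fall relative to solvent, showing the variation between replicates.

The result describes changes in probe recruitment to the trans-Golgi. It does not reveal what proportion of the cell's PtdIns4P resides there, since these probes do not establish the relative sizes of native pools.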